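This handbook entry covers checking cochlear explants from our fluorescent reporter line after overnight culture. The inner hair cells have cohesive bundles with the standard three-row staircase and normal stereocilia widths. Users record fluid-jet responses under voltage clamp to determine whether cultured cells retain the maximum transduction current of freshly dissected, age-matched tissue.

The usual approach is to increase a sinusoid until current saturates, which can split bundles with extra or crowded rows before all channels respond. This line has normally built bundles, so the sinusoid alone is appropriate.

1. Increase the drive gradually, because excessive force damages even healthy bundles.
2. Stop once peaks flatten and cease growing, since this indicates saturation.
3. Average the peak-to-peak current, which spans closed to maximally activated channels.
4. Retest an earlier weak stimulus to exclude damage before comparing cultured and fresh cells.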